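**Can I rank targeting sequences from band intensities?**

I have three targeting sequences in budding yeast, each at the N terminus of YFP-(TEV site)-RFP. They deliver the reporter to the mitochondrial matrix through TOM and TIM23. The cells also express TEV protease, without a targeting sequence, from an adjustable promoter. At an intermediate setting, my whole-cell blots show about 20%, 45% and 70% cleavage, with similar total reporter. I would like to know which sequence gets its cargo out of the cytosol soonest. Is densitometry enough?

Yes. The sequence giving 20% cleavage is your best candidate.

This sort of blot becomes unreliable when protease can follow the reporter into the compartment. That is a concern with peroxisomes, which import folded proteins and their bound partners. TEV probably gets carried in and goes on cutting, so you have to image the fragment separated from the tag to learn which event came first.

Your reporter goes through TOM and TIM23, which require it to unfold. A bound protease would be left behind as the chain threads through, and your TEV has no presequence of its own. It is reasonable to treat imported reporter as protected and analyse the blots in the ordinary way.

1. Grow the strains under the same conditions and verify that they contain similar amounts of protease.
2. Include a culture without protease for each construct. This identifies the uncut band and helps you distinguish TEV cleavage from normal presequence removal.
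3. Extract rapidly under denaturing conditions, so that TEV cannot reach the reporter when the mitochondria break.
4. Quantify within the detector's linear range, using one antibody that recognises the intact protein and one of its fragments. Calculate c = cleaved/(cleaved + intact).
5. Apply c = k_cut/(k_cut + k_import), which rearranges to k_import/k_cut = (1 − c)/c. Your three values give 4, about 1.2 and about 0.4.
6. Repeat with independent cultures and a second protease setting that keeps cleavage well away from zero and completion. The percentages should move while the order stays the same.

Report these as approximate relative rates for this cargo. The calculation assumes that the cleavage site is equally accessible in all three constructs and that the species you quantify have similar lifetimes. With those routine qualifications, lower cleavage means faster escape from the cytosol, and you do not need quantitative imaging to make the ranking.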